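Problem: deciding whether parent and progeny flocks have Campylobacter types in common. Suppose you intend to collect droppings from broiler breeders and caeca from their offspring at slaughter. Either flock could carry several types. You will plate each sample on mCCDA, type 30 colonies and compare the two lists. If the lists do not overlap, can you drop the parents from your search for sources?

Each list is the product of two selections, first by the plate and then by the person picking. With mixed samples from either breeders or broilers, abundant types often go unpicked even though they grow. Thirty colonies can all belong to a type that supplies just a fifth of the sample's direct sequencing reads. Two flocks can thus share a common type while their lists show no overlap.

To fix this, split each sample. Extract DNA from one portion and deep-sequence the porA short variable region. Plate the other, save any isolates you want, then harvest the whole plate and sequence that too. Filter out chimeras, sequences containing stop codons and variants totalling ten reads or fewer, and compare flocks at matched depth. Take abundance from the uncultured portion, since proportions in the harvest sometimes differ considerably.

Where only matching colonies are available, write "one type detected among 30 colonies", without calling it dominant or the only type carried. Keep the parents on your list of candidate sources, and judge sharing from the direct reads.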